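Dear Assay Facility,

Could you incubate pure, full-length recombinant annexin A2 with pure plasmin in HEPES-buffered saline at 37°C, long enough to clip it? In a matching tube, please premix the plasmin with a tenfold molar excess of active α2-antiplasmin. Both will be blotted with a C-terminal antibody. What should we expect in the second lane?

Dear colleagues,

Too little inhibitor is the common worry, but a tenfold excess is ample.

Blocking one pathway can leave an endpoint unchanged if another leads there. Cargo still exits the Golgi without the sorting factor AP-1, for example, because it escapes through tubules. Annexin A2 on serum-fed endothelial cells is similar: a chymotrypsin-like activity, probably from serum, makes almost the same 33 kDa fragment as plasmin, so preservation takes chymostatin as well as α2-antiplasmin.

That requires a second protease, and your tubes contain neither serum nor cells to supply one. Expect the inhibited sample to remain at 36 kDa. We'll run it as requested, with α2-antiplasmin alone, beside the digest and the starting protein.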